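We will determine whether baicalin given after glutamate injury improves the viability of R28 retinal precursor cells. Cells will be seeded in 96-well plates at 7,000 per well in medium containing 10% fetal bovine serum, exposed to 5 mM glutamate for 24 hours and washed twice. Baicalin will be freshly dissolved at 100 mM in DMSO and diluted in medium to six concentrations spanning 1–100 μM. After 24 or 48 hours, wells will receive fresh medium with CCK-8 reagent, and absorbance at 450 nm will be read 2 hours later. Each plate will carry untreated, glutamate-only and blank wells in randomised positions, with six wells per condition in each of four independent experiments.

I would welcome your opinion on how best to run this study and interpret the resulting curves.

Let's start with what separates a baicalin well from a glutamate-only well, apart from baicalin. One difference is DMSO, which rises with dose if we dilute straight from stock, so its effect would not cancel. However, 100 μM from 100 mM gives only 0.1% DMSO, and 1 μM gives 0.001%. Appreciable viability effects usually need roughly 0.5–1% or more, so solvent is unlikely to create or hide substantial protection. We can simply bring all wells to 0.1%.

Could baicalin, an antioxidant, reduce the CCK-8 dye itself? A medium-only blank would not subtract that signal. But we replace the drug-containing medium before the assay, so little should remain. A cell-free 100 μM well taken through the same exchange would confirm this.

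We should also remember that these cells keep dividing in 10% serum. More signal could reflect survival, regrowth or greater metabolism per cell, which limits our wording without undermining the comparison.

So we can run the study essentially as planned, washing all groups alike and checking that untreated wells remain within the assay's linear range. We subtract blanks, express results relative to untreated wells on the same plate, and compare each dose with glutamate-only wells separately at 24 and 48 hours. A reproducible, dose-related rise means baicalin improves metabolic viability after injury, while a downturn at the top more likely reflects baicalin toxicity than DMSO. We fit an EC50 only if the curve plateaus, and add live/dead counts if we want to claim reduced cell death.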